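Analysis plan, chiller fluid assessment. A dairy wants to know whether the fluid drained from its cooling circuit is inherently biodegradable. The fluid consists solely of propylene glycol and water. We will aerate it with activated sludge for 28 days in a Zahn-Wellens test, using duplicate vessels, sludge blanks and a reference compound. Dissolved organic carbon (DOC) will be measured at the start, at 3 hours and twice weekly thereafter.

DOC removal will be the primary endpoint and will be interpreted as biodegradation.

That interpretation fails when carbon can leave solution by sticking to sludge or glass. Polymers are a particular concern, because they may pass the 3-hour adsorption check and later release fragments that sorb. Such materials need oxygen uptake and DOC measured in the same bottles. Here the only organic ingredient is propylene glycol, a small, water-miscible molecule with negligible sorption or volatility, whose breakdown products are ordinary metabolites. The standard test is therefore sufficient.

1. Subtract the mean blank DOC from each test value at every sampling time.
2. Compare the 3-hour value with the dose as the routine adsorption check.
3. Calculate percentage degradation as 100 × (1 − corrected DOC at time t/corrected DOC at 3 hours).
4. Confirm that the reference reaches 70% removal within 14 days.
5. Plot each vessel separately and report the lag phase and final value.

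If the test is valid and removal reaches 70%, we will report the fluid as inherently biodegradable.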